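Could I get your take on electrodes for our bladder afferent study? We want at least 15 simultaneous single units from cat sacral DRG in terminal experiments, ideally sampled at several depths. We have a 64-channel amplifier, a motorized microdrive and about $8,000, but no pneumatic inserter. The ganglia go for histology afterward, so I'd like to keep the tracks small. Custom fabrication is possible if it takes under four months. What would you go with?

I'd buy commercial 64-site silicon probes with four short, stiff shanks, from NeuroNexus or Cambridge NeuroTech. They sample several depths, leave fairly small tracks and go in with your microdrive. Ask for shanks about 50 µm thick and at most 2 mm long, with sites roughly 50 µm apart spanning 0.7 to 1 mm. Allowing $1,000 to $2,000 each, subject to quotes, you can afford three or four plus an adapter.

The capsule is the main obstacle. Even sharp tips can skate or roll the ganglion, so check buckling as fixed-free (K = 2), which gives one eighth of the pinned-tip load, then add a margin. Order sharpened tips, stabilize the spine, and enter S1 or S2 perpendicularly. Advance at about 2 to 5 µm/s and let the tissue settle for 20 minutes. Keep some sites shallow, since many cell bodies lie near the surface.

Fifteen simultaneous units is realistic, but only a minority will be bladder afferents. Test each placement with a slow saline fill and expect to reposition. If you need 15 bladder units, plan on pooling placements.

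Shanks 15 µm thick leave smaller tracks but often buckle on intact capsule. A small slit helps, but risks those superficial cells. Two 32-site probes are better if you want S1 and S2 together. I'd skip Utah arrays, which need impact insertion, and fully custom fabrication, which would strain both limits.

Paint the shanks with fixable CM-DiI to find the tracks, and clean them promptly in enzymatic detergent for reuse.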